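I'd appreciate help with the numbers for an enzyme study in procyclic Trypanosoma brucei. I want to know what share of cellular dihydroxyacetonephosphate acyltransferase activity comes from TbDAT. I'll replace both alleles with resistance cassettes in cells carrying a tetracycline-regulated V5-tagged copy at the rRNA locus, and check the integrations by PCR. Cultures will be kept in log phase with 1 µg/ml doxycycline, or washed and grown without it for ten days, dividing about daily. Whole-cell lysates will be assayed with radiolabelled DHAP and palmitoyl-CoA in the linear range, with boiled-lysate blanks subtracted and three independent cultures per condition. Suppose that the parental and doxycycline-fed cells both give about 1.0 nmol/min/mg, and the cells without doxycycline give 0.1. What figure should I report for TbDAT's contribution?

In a conditional knockout, removing doxycycline shuts down transcription of the only remaining gene copy, and the existing mRNA and enzyme are then lost through turnover and growth. Ten days of daily division dilutes them roughly a thousandfold, so even a perfectly stable enzyme would fall to about 0.1% of its starting level. Carryover therefore cannot explain a residual activity of 10%.

Promoter leak could sustain a little TbDAT, but your numbers limit how much that could matter. Only 0.1 nmol/min/mg remains. If none of it is TbDAT, the contribution is 90%, and if all of it is, the contribution is 100%. Either way, TbDAT supplies nearly all the activity. The doxycycline-fed cells also match the parental line, so the tagged copy restores normal activity and gives you a sound baseline.

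The calculation is (1.0 − 0.1)/1.0, so report that **TbDAT accounts for about 90% of the DHAP acyltransferase activity** measured in procyclic lysates with palmitoyl-CoA. Give the uncertainty from your three independent cultures, and note that any residual expression would make this a slight underestimate. Suitable wording would be: "Depletion of TbDAT reduced activity from 1.0 to 0.1 nmol/min/mg, indicating that it provides approximately 90% or more of the cellular activity under these assay conditions." The remaining 10% need not be assigned to a second enzyme for that conclusion to hold.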